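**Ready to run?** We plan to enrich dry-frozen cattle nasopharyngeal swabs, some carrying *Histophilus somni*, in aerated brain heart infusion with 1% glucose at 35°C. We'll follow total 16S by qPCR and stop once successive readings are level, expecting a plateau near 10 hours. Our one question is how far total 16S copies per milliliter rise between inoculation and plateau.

**Best answer:** You are letting the fastest responders set the finish, which can make slower ones look unresponsive. A tied sea slug nerve, for instance, can stain normally after a day yet fade by the third, probably as severed axons degenerate. In your broth, *H. somni* can grow despite its textbook CO₂ and supplement needs, but peaks around 14 hours, so you may well understate it.

That only misleads if you draw conclusions about individual species, which would require their own curves. You want the total, and a level total already includes whatever each species is contributing. Run it as written, and divide plateau copies per milliliter by the starting value.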